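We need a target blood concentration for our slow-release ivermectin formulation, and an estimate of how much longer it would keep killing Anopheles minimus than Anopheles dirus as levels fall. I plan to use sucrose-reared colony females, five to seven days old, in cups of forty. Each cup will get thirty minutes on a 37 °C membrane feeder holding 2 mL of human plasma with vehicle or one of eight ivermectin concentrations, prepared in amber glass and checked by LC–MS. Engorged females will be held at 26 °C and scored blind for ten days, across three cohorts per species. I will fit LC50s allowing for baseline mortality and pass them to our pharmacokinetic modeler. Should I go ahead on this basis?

My vehicle cups cover solvent toxicity and background mortality, while amber glass and LC–MS address degradation and dosing errors. Scoring only engorged females keeps refusal to feed from passing as survival. The LC50s should therefore be internally sound, but they will describe plasma meals, and the modeler will apply them to mosquitoes drinking whole blood.

That gap could matter in more than one way. Ivermectin is heavily protein bound and sits mainly in plasma, so equal concentrations in plasma and whole blood are not interchangeable. A partition ratio could correct the units, but not the feeding biology. Anophelines can concentrate red cells by expelling fluid as they feed, and red cells supply most of the meal's protein. Removing them may change the volume ingested, the drug retained, the pace of digestion and the female's resilience. Correcting for baseline mortality would not remove a change in drug sensitivity.

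I cannot confidently predict the size or direction of the shift, and I have no reason to assume it is equal in An. minimus and An. dirus. During exponential decline, the extra killing time depends on the logarithm of their LC50 ratio divided by the decay rate. A twofold error in that ratio would move my estimate by a full apparent half-life, which could be weeks for a slow-release product. Spiked meals also lack human metabolites, so my thresholds will describe the parent drug and may understate killing in treated people.

I will replace the plasma with fresh human whole blood at a consistent hematocrit, feeding both species and their vehicle controls from the same batch within each cohort. After the drug has equilibrated, I will run the LC–MS check on whichever matrix the pharmacokinetic model predicts, whole blood or its separated plasma, and fit the LC50s to those concentrations.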